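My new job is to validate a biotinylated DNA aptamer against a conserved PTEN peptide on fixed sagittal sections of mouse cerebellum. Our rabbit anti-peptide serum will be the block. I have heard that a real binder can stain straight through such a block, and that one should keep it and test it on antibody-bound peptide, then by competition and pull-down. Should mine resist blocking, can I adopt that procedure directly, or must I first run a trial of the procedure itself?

I can adopt it directly. This is the combination of peptide, serum and tissue in which real binders are known to escape blocking, and the methods are workable here. Antibodies can mask one site on roughly 15 residues and spare another, so discarding my aptamer for persistent staining would be premature.

I will capture antibodies from our blocking serum on protein A beads, prepare pre-immune beads in parallel, and wash them. Half of each gets 3 µM peptide for an hour and half gets none. After three washes, I add 1 µM aptamer for an hour, with a blockable aptamer in separate tubes if we have one. I wash three more times, elute with 0.15 M NaOH and neutralise with equimolar HCl. Real-time PCR on replicates, read against a standard curve, gives me copies with peptide divided by copies without.

I am looking for enrichment on immune beads alone. It could be about 20-fold, though I will not use that as a threshold, and a blocked aptamer should sit near background. A flat result would send me to confirm peptide capture, with specificity still undecided.

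A positive result shows a free site on the captured peptide. That is the likely explanation on the slide too, but the beads do not prove it. If mine stains nuclei while a blockable aptamer stains cytoplasm, the antibodies might not reach or saturate nuclear PTEN, or mine might be staining another protein.

So the tissue signal needs its own evidence. I will pre-incubate 250 nM aptamer with 12.5 µM recombinant PTEN and leave both on during staining, looking for a fall that an unrelated aptamer does not show. I will also pull down from homogenate with both aptamers and blot with PTEN antibody. Neither test excludes additional targets, and soluble PTEN would sequester a cross-reactive aptamer as well. I will use the procedure as it stands and request knockout sections for the stronger specificity test.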